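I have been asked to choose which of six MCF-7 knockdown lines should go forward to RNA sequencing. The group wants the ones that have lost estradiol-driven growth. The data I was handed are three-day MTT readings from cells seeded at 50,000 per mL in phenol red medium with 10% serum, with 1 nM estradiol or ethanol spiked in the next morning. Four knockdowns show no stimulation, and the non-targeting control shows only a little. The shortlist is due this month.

I can't call a response lost when the control barely has one. Saturation by serum estrogen is unlikely, since this medium holds only about 7 pM estradiol and phenol red does little. What worries me is that nobody removed the medium. These cells appear to secrete factors that promote growth and blunt the estradiol response, so I could end up sequencing whichever lines condition their medium fastest. More hormone or a top-up would leave those factors behind.

I will reseed every line at 10,000 cells/mL. After overnight attachment, I will remove all the medium and add fresh, warm medium already containing 1 nM estradiol or matched ethanol. I will repeat that every 24 hours in every well.

For each line I will calculate (treated − blank)/(vehicle − blank) against its own vehicle, then confirm by counting while the wells are subconfluent. The evidence for this is narrow and the gain varies among subclones, so I will keep unchanged wells alongside. A knockdown makes my shortlist only if it stays flat under daily replacement while the control clearly responds.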